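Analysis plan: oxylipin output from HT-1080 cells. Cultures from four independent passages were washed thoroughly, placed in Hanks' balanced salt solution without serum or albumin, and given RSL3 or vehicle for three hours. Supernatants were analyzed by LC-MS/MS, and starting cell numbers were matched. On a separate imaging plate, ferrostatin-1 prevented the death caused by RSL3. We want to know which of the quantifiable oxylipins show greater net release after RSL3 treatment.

We will compare RSL3 directly with vehicle and read an increase as greater net release. For each oxylipin, we will run a t-test on log concentrations, paired by passage, and adjust the P values across the panel by the Benjamini-Hochberg procedure. We will report fold changes with 95% confidence intervals, absolute concentrations and the fraction of dead cells.

This comparison can mislead when the medium supplies oxylipins, as serum does. Healthy cells consume them and dying cells stop, so a compound can look elevated without having been released. It must then exceed cell-free medium as well as vehicle. Our cells were washed and incubated in a lipid-free salt solution, so there was no supplied pool to consume, and whatever accumulated came from the cells.

Ferrostatin-1 can also lower basal prostaglandin output, which is why rescue of a mediator is judged against the inhibitor alone. Here it served only to characterize the death, and none of the analyzed supernatants was exposed to it. The two-group analysis answers our question as it stands.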